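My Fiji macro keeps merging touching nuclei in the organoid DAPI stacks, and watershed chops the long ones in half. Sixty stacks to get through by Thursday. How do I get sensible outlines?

I'd switch to Cellpose, which copes with elongated nuclei, whereas binary watershed cuts at any narrowing.

1. Crop a few troublesome regions and try the pretrained model, supplying a typical nuclear diameter if your version asks.
2. Run in 3D with anisotropy set to z-step divided by pixel size. For coarse z-steps, segment slices and stitch them with a threshold around 0.3.
3. If long nuclei still split, increase the diameter. If neighbours merge, reduce it.
4. Check against hand counts, including deep slices, then batch overnight on a GPU and import the labels into Fiji.

Without a GPU, try MorphoLibJ's Distance Transform Watershed 3D in your macro, raising the dynamic setting until long nuclei stay whole. Whichever you use, time one full stack today.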